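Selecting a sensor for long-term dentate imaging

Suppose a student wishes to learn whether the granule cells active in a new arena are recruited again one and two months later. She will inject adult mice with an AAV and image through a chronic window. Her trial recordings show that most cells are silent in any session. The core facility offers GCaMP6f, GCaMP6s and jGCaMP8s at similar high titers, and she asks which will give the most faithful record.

She should choose GCaMP6f. The two slow sensors reveal more events, but at high viral doses they can alter the activity being recorded. Granule cells become more excitable, possibly through calcium buffering, and the mouse may develop generalized seizures, which can be fatal. These tend to cluster 6–8 weeks after injection and then wane, so an animal can seem normal at both ends of an experiment. Comparable doses of GCaMP6f almost never have this effect, which justifies missing some small transients.

Dose comes next. She should follow implanted mice given serial dilutions for the entire planned duration and select the lowest dose with readable signals. This step is indispensable if she must use a slow sensor, whatever its promoter.

Because the evidence is narrow and no sensor is proven harmless, these mice and GFP controls need EEG, EMG and video for 24–48 hours each week. She should calculate 19–23 Hz power in 5-second windows advanced by 2 seconds, inspect excursions beyond 2–3 standard deviations, and report and separately analyze animals with confirmed seizures.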